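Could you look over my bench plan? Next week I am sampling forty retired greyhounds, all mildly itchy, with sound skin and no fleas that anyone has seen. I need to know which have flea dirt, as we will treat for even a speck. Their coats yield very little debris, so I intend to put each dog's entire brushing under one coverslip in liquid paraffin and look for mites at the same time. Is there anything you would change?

Yes, keep half of each brushing out of the oil. With so little dirt, microscopy readily overlooks particles that would leave a clear stain on wet paper, and you could lose almost half your positives. Spread that half, free of hair and bloody crusts, on white blotting paper and add three drops of water. Let it dry for ten minutes, knock off the debris and look for reddish halos. Examine the other half in paraffin as planned. Treat if either shows any dirt, checking for bleeding skin when paper alone does.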